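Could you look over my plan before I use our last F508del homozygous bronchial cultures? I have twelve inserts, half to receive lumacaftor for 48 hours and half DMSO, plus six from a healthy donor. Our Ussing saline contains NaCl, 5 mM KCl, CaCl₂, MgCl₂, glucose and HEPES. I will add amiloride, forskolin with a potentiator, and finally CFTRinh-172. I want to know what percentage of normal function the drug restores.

Change the saline first, because it has no phosphate. Without phosphate, lumacaftor-rescued current in airway cells can fall by more than half while wild-type current holds steady. Your percentage would probably be too low, even with flawless traces.

1. Put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, and remove 4.9 mM KCl to compensate.
2. Store calcium and phosphate in separate stocks. After mixing, set pH 7.4 at 37°C and look for precipitate.
3. Keep apical sodium, which the phosphate effect requires. Amiloride is fine, and any chloride gradient should use sodium gluconate.
4. Record all three groups in identical solutions, taking I as the current blocked by CFTRinh-172.
5. Report 100 × I(lumacaftor)/I(healthy), with the DMSO value beside it.

The evidence for this effect is limited, and the best concentration is unknown. If you can spare inserts, run some without phosphate at matched potassium, chloride and pH. Expect smaller currents in the corrected cultures and little change in the healthy ones.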